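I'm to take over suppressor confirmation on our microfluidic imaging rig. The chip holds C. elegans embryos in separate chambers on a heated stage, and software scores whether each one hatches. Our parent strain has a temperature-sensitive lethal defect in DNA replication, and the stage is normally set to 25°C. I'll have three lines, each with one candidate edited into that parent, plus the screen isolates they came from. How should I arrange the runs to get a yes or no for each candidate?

Every hatch fraction from this rig comes from one genetic background held at one temperature. More chambers will sharpen that number, but won't show what the allele does under other conditions. A real suppressor can barely register in the edited parent at the standard setting and rescue clearly half a degree cooler. That is known from just one allele, so I need to test mine directly.

I'll load edited and unedited embryos on the same chip and run at 25°C, then repeat with fresh embryos at 24.5°C as a first try. I must measure the temperature at the chambers. Cooling could lift the parent too, so each run needs its own parental baseline. If a candidate kills some embryos by itself, I'll multiply the two single mutants' hatch fractions to get the baseline.

A clear gain at 25°C is a yes, and a clear gain only at 24.5°C means a partial suppressor. With neither, I'll restore the wild-type sequence in the screen isolate and image it beside the untouched isolate at 25°C. If rescue disappears or clearly falls, the candidate stays. Otherwise it gets a no.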